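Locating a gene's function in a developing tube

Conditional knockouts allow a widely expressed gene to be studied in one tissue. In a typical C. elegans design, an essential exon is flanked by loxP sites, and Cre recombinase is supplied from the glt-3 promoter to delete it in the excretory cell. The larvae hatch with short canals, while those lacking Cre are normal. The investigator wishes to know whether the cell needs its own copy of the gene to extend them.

Excision is permanent, so even brief Cre expression elsewhere can create additional mutant cells. Although glt-3 and pgp-12 are described as excretory-specific, their reporters also label other embryonic tissues. A hatching phenotype caused or rescued through either promoter is consistent with autonomy but does not prove it. The extra expression has not been quantified and must be checked for each construct.

Begin by imaging a reporter for the exact fragment in whole embryos up to hatching, ideally at the same copy number. If other cells express it, change to the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell, from the threefold stage. This driver may miss lumen initiation, so residual lumen is ambiguous.

To remove existing protein, including the maternal supply, use that driver to express ZIF-1 in animals whose endogenous protein carries ZF1. Confirm that neighbors retain the protein. Include driver-only and tag-only controls, remembering that endogenous ZIF-1 degrades tagged proteins in early embryonic somatic cells. Proteins needed then require the zif-1(gk117) background.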